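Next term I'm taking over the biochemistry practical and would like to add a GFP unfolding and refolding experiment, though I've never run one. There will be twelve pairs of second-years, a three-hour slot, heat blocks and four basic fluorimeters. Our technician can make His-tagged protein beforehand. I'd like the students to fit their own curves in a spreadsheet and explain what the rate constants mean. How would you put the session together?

I'd use acid unfolding followed by neutralisation, which is quick, cheap and visible under a blue torch. Ask for about 5 mg of superfolder GFP, which refolds reliably. EGFP also works, but expect slower, less complete recovery.

Put three pairs on each fluorimeter and run the session like this:

1. Spend 20 minutes introducing the experiment and demonstrating the mixing.
2. Allow 15 minutes for preparing tubes. Supply GFP at about 1 mg/ml in weak buffer, 50 mM HCl, and refolding buffer containing 100 mM Tris pH 8, 150 mM NaCl and 1 mM DTT.
3. Run three 30-minute instrument slots. Each pair dilutes GFP tenfold into acid for five minutes, meanwhile reading a blank and a matched native control at about 485 nm excitation and 510 nm emission. They then mix 20 µl into 2 ml of refolding buffer and read every ten seconds for two minutes, then every 30 seconds until 15 minutes.
4. Have waiting pairs heat aliquots for five minutes at 60 to 95 °C and compare their glow, or practise fitting sample data.
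5. Use 40 minutes for fitting and discussion, leaving 15 spare.

In the spreadsheet, students calculate F = F0 + A*(1 - EXP(-k*t)) and use Solver to minimise the summed squared residuals. They should explain that k is the fraction of the remaining recoverable protein that folds per unit time, that the half-time is ln(2)/k, and that rate and yield are different things. Faster pairs can add a second exponential and discuss proline isomerisation as a source of slow phases. Ask everyone why fluorescence vanishes although the chromophore stays intact.

Rehearse on all four instruments with the actual batch, checking that the acid mixture reaches about pH 2 and the native control stays on scale. If recovery is poor, try unfolding in 6 M guanidine at 95 °C for five minutes. Keep the rehearsal curves for anyone whose run fails, and have Solver enabled beforehand.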